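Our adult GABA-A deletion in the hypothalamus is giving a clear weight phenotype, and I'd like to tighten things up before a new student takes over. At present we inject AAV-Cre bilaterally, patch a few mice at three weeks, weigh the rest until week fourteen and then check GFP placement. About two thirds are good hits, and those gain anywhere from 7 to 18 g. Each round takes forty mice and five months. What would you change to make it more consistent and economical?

I'd work on targeting first, since misses cost you about thirteen mice a round, and uneven coverage probably explains much of the 7 to 18 g spread.

1. Score your existing brains blind for bilateral coverage and plot that against weight gain. This shows which region matters and gives you a written inclusion rule.
2. Count neurons in those brains by Nissl, since GFP shows only survivors. Adult γ2 deletion can kill paraventricular neurons within two to three months, making the obesity partly a lesion effect. Your subunit or nucleus may differ, so check counts and cleaved caspase-3 once at four, eight and twelve weeks, alongside Cre-injected wild types.
3. Have the student practice with dye, then virus, until about nine in ten injections hit. Level the skull in both axes, inject through glass at 20 to 50 nL per minute and wait five to ten minutes before withdrawing.
4. Use one titered virus lot in single-use aliquots, and standardize age, diet and housing. Randomize littermates within sex to Cre or GFP.
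5. Check your old curves for the earliest clear separation. If early gain predicts week fourteen, end routine cohorts there, ideally before any cell loss.
6. Patch only to validate a new lot or surgeon, and otherwise confirm deletion by in situ hybridization in the study brains, with neuron counts because dead cells also give no signal.

At 85% hits, 14 Cre mice and 10 controls would give roughly 12 versus 10, probably ample for weight, though subtler endpoints may need more. Keep exclusions anatomical, because dropping low gainers would inflate the effect, and retain the misses as site controls.

If coverage doesn't predict gain, look at sex, starting weight and cage effects before changing the injection volume.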